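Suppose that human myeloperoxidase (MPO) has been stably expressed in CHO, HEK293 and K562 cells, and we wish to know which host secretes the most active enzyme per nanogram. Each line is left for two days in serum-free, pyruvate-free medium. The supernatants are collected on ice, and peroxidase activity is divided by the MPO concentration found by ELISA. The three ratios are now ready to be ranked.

These ratios cannot yet rank the enzymes. Cells and illuminated medium generate hydrogen peroxide, which permanently inactivates MPO while leaving it detectable by ELISA. Each host loses a different fraction, so the order can even reverse. Omitting serum and pyruvate probably increases the damage, and chilling the harvest comes too late.

The essential remedy is to include catalase while the cells are secreting. Repeat the cultures in complete medium, shielded from light, renewing medium and catalase every 24 hours. Titrate from about 0.5 µM, which is tolerated but not a proven optimum, and adopt one dose at which specific activity has plateaued in every host. Include catalase-free cultures and catalase-treated untransfected cells.

At harvest, add 50 nM catalase and 1 mM PMSF, clarify, and freeze at −80°C. Because catalase would consume the assay's peroxide, capture MPO on antibody-coated plates and wash before developing with TMB. Run the ELISA in separate wells against the same purified standard, and calculate 100 × active MPO / total MPO. Only differences that survive saturating catalase suggest different enzymes.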